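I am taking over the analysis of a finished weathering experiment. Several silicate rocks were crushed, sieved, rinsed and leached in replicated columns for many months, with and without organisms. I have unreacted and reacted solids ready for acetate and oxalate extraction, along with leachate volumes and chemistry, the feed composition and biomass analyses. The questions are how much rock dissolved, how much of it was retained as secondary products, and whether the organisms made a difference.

What matters most is the baseline. Raw final yields include primary material, so I am tempted to subtract the unreacted rock. But freshly crushed rock, basalt above all, can be more extractable than it is after many months of weathering, however well it was rinsed. The subtraction really gives new secondary material minus lost initial extractability. It runs low and may have the wrong sign, so I need to work differently.

1. I will extract all solids identically and calculate moles as (extract molarity − reagent blank molarity) × extract volume × column dry mass / subsample dry mass.

2. I will tabulate starting and ending pools together, named for their reagents. Their difference is a net change in extractability, and a negative one will not tell me that nothing precipitated.

3. I will judge the organisms against the replicated columns of the same rock leached equally long without them. This is my main comparison, because both groups have had the same time to lose their initial reactivity. It gives only a relative effect.

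4. For dissolution, I will sum leachate export, subtract inputs and add biomass uptake, calling the total a minimum release. Folding in a negative extraction change would erase dissolution that really happened.

5. I will check for an early leachate pulse, which would fit the loss of very reactive material. Solids collected after it might make a better baseline, though that is untested and would miss early precipitates.

6. I will compare extract element ratios with the primary minerals and glass, and examine grain surfaces. Supersaturated leachate alone proves no precipitate. Without independent evidence, I will call secondary formation unresolved and give final pools as upper bounds on the secondary material these reagents recover.

Crushing damage is an inferred explanation, and I have no correction factor to borrow, so I will not try to adjust the numbers for it.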